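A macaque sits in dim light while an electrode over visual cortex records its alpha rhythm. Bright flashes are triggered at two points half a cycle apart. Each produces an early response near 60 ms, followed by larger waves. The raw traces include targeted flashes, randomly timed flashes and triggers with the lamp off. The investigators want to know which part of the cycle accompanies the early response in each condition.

End the analysis window at the instant whose phase you want. The reason follows from how the signals add.

Write the two filtered conditions as complex vectors, z₁ = E + A and z₂ = E − A, where ±A is the ongoing rhythm and E is the shared response. A zero-phase filter lets E include roughly 200 ms of future activity. While E is small, the angles remain opposite. Once E dominates, both approach its angle. Correctly targeted conditions can therefore be opposite at onset and look nearly aligned 60 ms later.

Cutting the raw window at 60 ms removes the later waves from E. To limit distortion at that edge, use the endpoint-corrected Hilbert transform:

phase = angle of the last sample of IFFT[FFT(x) × S × H].

Here x is the window, S zeroes negative frequencies and doubles positive ones, and H is the complex response of a causal band-pass from 0.75 to 1.25 times the alpha frequency. Judge targeting with a window ending at onset.

Since H lags, preserved opposition cannot exclude real resetting. The leak's size in macaques is uncertain, so add the mean random-flash response to lamp-off trials and compare both estimators.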